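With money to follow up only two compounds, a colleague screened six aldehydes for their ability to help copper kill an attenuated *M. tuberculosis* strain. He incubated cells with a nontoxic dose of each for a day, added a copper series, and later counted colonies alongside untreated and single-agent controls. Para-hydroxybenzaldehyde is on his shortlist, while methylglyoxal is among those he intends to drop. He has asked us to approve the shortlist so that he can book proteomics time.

Every aldehyde went in a day before copper, so his ranking applies only to pretreatment. In virulent laboratory cultures, that timing suits para-hydroxybenzaldehyde, but methylglyoxal sensitizes when added with copper and apparently protects when added earlier. He could be discarding a good candidate, although his attenuated strain needs its own check.

Before booking, he should repeat all six with early and simultaneous addition in parallel, each with time-matched controls. Score each schedule and copper dose as log10(combination / aldehyde only) − log10(copper only / untreated). Advance compounds with repeatably negative scores, using their effective schedules for proteomics.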